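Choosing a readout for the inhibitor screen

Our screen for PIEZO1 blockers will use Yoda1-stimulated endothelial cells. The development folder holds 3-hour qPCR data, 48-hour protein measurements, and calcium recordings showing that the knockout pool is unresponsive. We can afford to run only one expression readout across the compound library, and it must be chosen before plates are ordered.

1. Measure every candidate in knockout and scrambled-guide cells against matched vehicle, three times independently. Slow responses often require PIEZO1, but absent calcium signals cannot guarantee that.
2. Compute R, the knockout log fold change divided by the control log fold change, for each. Early RNA and late protein can differ in dependence.
3. Choose a strong response with R near zero, because blockers will miss whatever bypasses the channel.
4. Test validated null clones before labeling residuals off-target, as pools can harbor working channels.
5. Recheck whenever you change lines, because published outcomes conflict.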